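**References that respond**

A treatment can alter both halves of a fraction. Cells display protein fragments on carriers called MHC class I. Rapidly degrading an abundant protein can increase both its displayed fragment and the total of the relevant carrier, probably because fragments are in short supply. Fragment per carrier then understates the response. In any field, such a quotient is best taken apart.

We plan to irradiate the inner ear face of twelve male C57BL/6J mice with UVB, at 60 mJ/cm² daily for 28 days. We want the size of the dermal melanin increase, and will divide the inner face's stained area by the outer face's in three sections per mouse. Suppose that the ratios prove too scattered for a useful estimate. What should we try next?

Before buying precision with more sections, ask whether the divisor is independent of the treatment. If it isn't, extra data will only sharpen a biased number.

- The displayed fragment corresponds to melanin in the inner, exposed dermis.
- The carrier total corresponds to melanin in the outer, shaded dermis.
- The carrier rises and hides an effect, whereas shaded melanin falls and magnifies one.

That last direction is an observed fact about these ears, in which the two-face total remains near normal. A small denominator can add scatter, but even a tight ratio would exaggerate the gain.

The next run should therefore include matched, sham-irradiated males, stained and thresholded with the treated group. Record dermal melanin area per millimetre of ear on each side of the cartilage, and average within animals. Estimate treated over sham for the inner face, for the outer face and for their sum, giving each a confidence interval.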